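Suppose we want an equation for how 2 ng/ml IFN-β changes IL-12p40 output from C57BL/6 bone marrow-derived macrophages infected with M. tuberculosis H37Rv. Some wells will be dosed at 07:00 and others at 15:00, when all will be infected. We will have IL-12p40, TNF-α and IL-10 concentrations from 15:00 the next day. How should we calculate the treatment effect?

The usual model assigns IFN-β one multiplier below 1, reasoning that it raises IL-10, which suppresses IL-12p40. That gives the wrong direction for the morning wells, where both cytokines rise.

A reading reflects the preparation's infected baseline B, the handling H, and the interferon effect F at lead time t. Ignoring noise:

Treated(t) = B × H(t) × F(t)

Vehicle(t) = B × H(t)

Infecting all wells together and matching medium handling lets B and H cancel:

F(t) = Treated(t) / Vehicle(t)

For IL-12p40, F(0) is roughly one-third, whereas F(8) and F(12) exceed 1. TNF-α also crosses 1, with a smaller rise. IL-10 stays above 1 throughout. An average over t therefore depends on how many wells you assigned to each schedule.

Why does F cross over? Suppression at infection works mainly through IL-10, but the cause of the rise is unresolved. Early exposure might prime the response to bacteria or blunt sensitivity to IL-10. Neither possibility alters the calculation. Add a 12 h arm, give every arm infected vehicle wells, and calculate each F separately at 24 h after infection.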